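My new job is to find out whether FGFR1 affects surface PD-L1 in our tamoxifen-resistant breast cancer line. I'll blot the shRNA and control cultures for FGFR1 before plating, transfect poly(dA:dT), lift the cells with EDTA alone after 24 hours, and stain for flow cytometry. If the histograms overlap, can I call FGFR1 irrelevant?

Proteases stripping the epitope would be most people's worry, but I won't be using any. What bothers me is that my proof of depletion predates the treatment. Anything that refills a depleted pool during an assay narrows the contrast being tested. Overlapping histograms might then reflect two cultures with similar FGFR1, and I'd be closing the project on a comparison I never really made.

This particular stimulus can return silenced FGFR1 mRNA partway or fully to normal in 24 hours, for unknown reasons, while leaving the controls' level alone. Whether protein follows hasn't been shown.

So I'll split each harvest, mock and stimulated, from both lines, between staining, FGFR1 qPCR and a blot. If protein stays low throughout, which needs earlier samples too, recovery can't explain the overlap. If FGFR1 has come back, I'll record the result as inconclusive and repeat the staining with an FGFR1 knockout or an acute inhibitor.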